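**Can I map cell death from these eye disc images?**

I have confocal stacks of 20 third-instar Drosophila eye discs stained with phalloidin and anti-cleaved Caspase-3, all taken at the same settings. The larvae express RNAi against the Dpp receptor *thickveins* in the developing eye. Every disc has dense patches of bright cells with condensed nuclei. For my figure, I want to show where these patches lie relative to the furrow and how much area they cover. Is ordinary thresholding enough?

**Best answer**

Yes, go ahead with the images you have. The deciding detail is the *thickveins* knockdown. You are mapping heavy death under reduced Dpp signaling, and anti-cleaved Caspase-3 works well for strongly induced apoptosis.

Trouble arises when people read sparse labeling in normal discs as showing that hardly anything dies, because the antibody can underdetect that everyday death. If you ever need such a baseline, try anti-cleaved Dcp-1 on your own controls, bearing in mind that labs disagree on whether it shows more. Your present figure does not depend on that question.

Project each stack by maximum intensity, then trace the eye field and whatever furrow is present from the phalloidin channel. Select a single cutoff that captures the bright cells and use it on all 20 discs. Divide the pixels above the cutoff by the total pixels in each traced region, treating anterior and posterior separately where the furrow is clear. Show a representative overlay beside the values for each disc, and label the axis "Caspase-3-positive area fraction."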